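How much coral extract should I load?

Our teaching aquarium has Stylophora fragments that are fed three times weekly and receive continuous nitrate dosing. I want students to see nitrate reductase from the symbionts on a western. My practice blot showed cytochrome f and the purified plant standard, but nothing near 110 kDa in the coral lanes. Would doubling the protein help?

Change how you prepare the corals before changing the load. Symbionts with a constant nitrogen supply may carry very little nitrate reductase, even while using nitrate. The protein builds up when nitrate returns after a shortage.

Stop feeding the fragments two weeks before class. Give them 24 hours in nitrogen-depleted seawater, then add 50 μM nitrate with the lights on and no added ammonium. Take samples at zero, three and six hours. Your best chance is at three hours, and even then expect a weak band that fades by six. Freshly isolated symbionts give a stronger signal, provided you work quickly.

Keep the plant standard, and add an induced culture extract to check that your antibody recognises the algal enzyme. To make it, starve a Symbiodiniaceae culture of nitrogen for four days, then supply 500 μM nitrate in the light for three to six hours.

Rehearse with your own fragments, because coral evidence is limited and enrichment does not always increase the signal. Unenriched seawater can also produce a band, so don't present it as a guaranteed negative.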